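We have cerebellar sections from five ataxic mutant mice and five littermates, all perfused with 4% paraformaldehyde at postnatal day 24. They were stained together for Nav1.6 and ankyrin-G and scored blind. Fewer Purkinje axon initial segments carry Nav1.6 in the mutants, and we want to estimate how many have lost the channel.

Start from what produces a positive score. An initial segment must contain the channel, and the stain must reveal it. Ignoring false positives:

Observed fraction = true fraction × probability of detection.

The observed mutant-to-control ratio therefore equals the true ratio only if detection is equal in both genotypes. Paraformaldehyde can lower detection, probably by masking epitopes, as can a weak antibody, and neither need affect the genotypes equally. Shared processing and blinding cannot cancel this term. The entire deficit can vanish with glyoxal and a better antibody, so restain before claiming even reduced levels.

The procedure follows from pushing detection towards one and securing the denominator.

1. Perfuse new mice with PBS, then 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0. Postfix in this overnight.
2. Cryoprotect in 10% and then 30% sucrose, overnight each. Freeze in OCT and section at 20 µm.
3. Rehydrate and block for at least two hours in 10% goat serum and 0.3% Triton X-100 in 0.1 M phosphate buffer.
4. Pilot Nav1.6 antibodies and dilutions on controls. Apply the best with anti-Kv1.2 in blocking buffer overnight at room temperature.
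5. Apply secondaries for two hours, with three ten-minute washes before and after, and mount.
6. Find segments by the surrounding Kv1.2-positive basket cell pinceau, since ankyrin-G crowds the granule layer. Confirm that both genotypes have pinceaux.
7. Calculate 100 × Nav1.6-positive segments / Kv1.2-identified segments for each mouse.

The true control fraction is close to one, so a large shortfall there means detection still needs work. How much glyoxal itself contributes is unknown; check by changing only the fixative. Finally, the equation contains no term for channel amount or activity, so equal fractions establish neither. Test function by recording.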